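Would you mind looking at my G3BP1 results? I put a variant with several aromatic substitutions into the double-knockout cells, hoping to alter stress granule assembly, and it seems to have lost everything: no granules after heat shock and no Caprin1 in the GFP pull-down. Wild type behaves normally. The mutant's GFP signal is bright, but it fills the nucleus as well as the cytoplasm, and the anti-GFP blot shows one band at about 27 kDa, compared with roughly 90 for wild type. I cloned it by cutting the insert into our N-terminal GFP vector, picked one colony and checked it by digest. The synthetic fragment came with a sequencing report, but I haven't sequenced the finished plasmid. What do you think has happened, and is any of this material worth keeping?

Your cells are almost certainly making GFP alone. It is about 27 kDa, fills the nucleus and cytoplasm, and would neither rescue granules nor bind Caprin1, so your mutant hasn't been tested yet.

The likely causes, in order, are:

1. A frameshift or stop codon lies near the GFP junction. A digest would miss this, and the fragment's report doesn't cover your junctions. Check the frame in your design, then correct it by mutagenesis or recloning.
2. The plasmid is empty, mixed or has a reversed insert, if your digest couldn't distinguish these. Screening more colonies should fix that.
3. The fusion is being cleaved. This is unlikely with no larger bands, so pursue it only if the sequence is correct, by blotting a fresh lysate made in hot SDS buffer for GFP and G3BP1.

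Send the exact prep you transfected for whole-plasmid sequencing, and grow three or four more colonies meanwhile. If the design is out of frame, they will all share the fault. Confirm a band near 90 kDa before repeating the assays.

Keep the synthetic fragment, vector and wild-type data. If sequencing confirms GFP alone, the failed samples make a useful negative control. Also check whether your substitutions fall in the NTF2-like domain, where aromatics help bind Caprin1, since even a full-length mutant could then lose binding.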